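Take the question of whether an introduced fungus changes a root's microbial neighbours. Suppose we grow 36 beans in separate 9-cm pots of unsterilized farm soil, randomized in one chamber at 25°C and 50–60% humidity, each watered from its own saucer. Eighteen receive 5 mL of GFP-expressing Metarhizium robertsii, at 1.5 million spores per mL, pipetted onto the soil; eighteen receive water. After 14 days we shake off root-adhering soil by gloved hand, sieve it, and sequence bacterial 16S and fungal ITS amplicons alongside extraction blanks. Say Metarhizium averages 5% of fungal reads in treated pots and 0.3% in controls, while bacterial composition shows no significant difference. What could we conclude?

The 0.3% in the controls catches the eye, because ITS reads cannot distinguish our GFP strain from native Metarhizium. Could the inoculum have spread and made the groups alike? Spores pipetted onto soil mostly stay there, separate saucers prevent shared drainage, and Metarhizium is a common resident of farm soil, so a small background is expected. Gloves or sieves might transfer a little at harvest, but that would come too late to alter the bacterial community, and a few crumbs would barely change a sample's composition. Even if every control read came from our strain, treated pots would still have about 17 times its relative abundance. The origin of that background therefore leaves the comparison intact.

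We can conclude that inoculation substantially raised Metarhizium's share of the fungal DNA around bean roots, without a detectable change in bacterial composition at 14 days. With eighteen independent, randomized pots per group, a large, consistent rearrangement of the bacterial community is unlikely in this soil at this dose, although subtle shifts could have gone undetected.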